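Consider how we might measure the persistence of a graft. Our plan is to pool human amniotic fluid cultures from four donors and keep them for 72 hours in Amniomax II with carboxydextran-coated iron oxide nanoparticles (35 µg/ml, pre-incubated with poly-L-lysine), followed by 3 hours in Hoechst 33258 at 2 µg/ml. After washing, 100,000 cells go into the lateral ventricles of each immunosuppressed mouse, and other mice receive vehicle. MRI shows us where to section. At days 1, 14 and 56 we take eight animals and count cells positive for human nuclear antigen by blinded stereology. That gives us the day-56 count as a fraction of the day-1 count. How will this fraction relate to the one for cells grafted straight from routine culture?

We expect the fraction to be about the same as for cells grafted straight from routine culture.

We might wonder whether the labels harm the graft, since iron can promote oxidative stress and Hoechst binds DNA. To change our fraction, though, they would have to alter survival or division between days 1 and 56. Any cells lost during labelling or immediately after injection are missing from both counts, so that loss largely cancels.

A substantial delayed effect is unlikely at these doses. Coated iron oxide at 35 µg/ml with poly-L-lysine is within the range ordinarily tolerated in cell labelling, and the particles break down slowly in lysosomes, allowing the released iron to be stored in ferritin. Hoechst 33258 at 2 µg/ml is only roughly 3 to 4 µM, enters living cells relatively poorly and binds DNA noncovalently. We apply it for just three hours and wash away the excess, and any subsequent division dilutes both labels. A brief slowing of growth is possible, but should be minor beside eight weeks of attrition governed by attachment, nutrient supply and residual host immunity.

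Our count also does not depend on cells retaining either label. MRI guides us to the graft, but human nuclear antigen identifies the cells, so we include descendants whose label has faded and exclude mouse macrophages that have taken up released iron. We can therefore use the day-56 to day-1 ratio as a reasonable estimate of the net persistence of an unlabelled graft.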